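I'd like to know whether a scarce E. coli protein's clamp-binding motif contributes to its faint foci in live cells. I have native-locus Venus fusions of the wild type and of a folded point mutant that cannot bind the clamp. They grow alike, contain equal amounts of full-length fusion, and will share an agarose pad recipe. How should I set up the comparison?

Most people would ask whether the mutant is degraded, but your equal protein levels settle that.

Counting dim spots also raises the possibility of crediting a protein with its label's behaviour. That requires a reference lacking the label. Against untagged cells, free Venus can mimic fork binding in about 30% of cells, though labs differ and anyone using that baseline should check. Your reference carries just as much Venus, on the same protein, with only the motif disabled.

So compare the two strains directly. Image them in the same sessions with identical settings, score stable foci blind, and test the difference across independent cultures. A reproducible drop in the mutant shows that the motif contributes.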